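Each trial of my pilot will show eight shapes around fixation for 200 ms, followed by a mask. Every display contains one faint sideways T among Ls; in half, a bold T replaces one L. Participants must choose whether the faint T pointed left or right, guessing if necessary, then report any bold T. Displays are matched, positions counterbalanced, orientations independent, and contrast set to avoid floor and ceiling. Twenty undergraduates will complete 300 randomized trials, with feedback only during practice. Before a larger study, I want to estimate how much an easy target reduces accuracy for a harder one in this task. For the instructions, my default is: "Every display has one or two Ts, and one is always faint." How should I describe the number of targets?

I need the instruction to be true, to give people the same goal in both conditions, and to leave intact the effect being estimated. Every display has a faint T and half also have a bold one, so "one or two Ts, and one is always faint" is accurate.

My first concern is that it gives too much away. If people know a faint T is always there, they have no reason to stop looking after finding the bold one. That would matter if the aim were to measure quitting a search early. But the aim is the accuracy cost in this task, where a mask ends viewing after 200 ms and a faint-T judgment is compulsory. The response itself already implies that a faint T is present. A bold T can still capture attention or compete for memory, and vaguer wording would only let people work out the structure at different rates.

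Could "one or two" suggest that there might be two faint Ts? It could in isolation, but the questions ask for the faint T and then any bold T, and practice with feedback reinforces those roles. Might someone report the bold T's direction by mistake? Orientations are independent, so that cannot create a spurious benefit, and occasional confusions are part of the interference being measured.

I also wonder whether people need to be told that the bold T appears half the time. Their expectations could affect how much attention they reserve for it, but trials are randomized, so they cannot prepare differently for the two conditions. They also answer about the faint T first, so making the bold report does not delay that judgment.

Finally, I check whether guessing would swamp the estimate. With 150 trials per condition and accuracy around 75%, each person's difference has a sampling error of about five percentage points. Across twenty people that is roughly one point, before individual differences are added, which is adequate for a pilot.

None of this gives me a reason to change the wording. I would run the pilot as planned with "Every display has one or two Ts, and one is always faint."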